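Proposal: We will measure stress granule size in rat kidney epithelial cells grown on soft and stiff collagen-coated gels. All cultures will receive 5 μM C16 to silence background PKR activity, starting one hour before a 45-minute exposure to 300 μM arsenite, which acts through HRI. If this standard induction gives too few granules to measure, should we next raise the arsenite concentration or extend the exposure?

Review: Both options assume that a blocker present in every sample touches nothing but its target. If it also affects another step leading to the readout, no comparison in the design will reveal it. Delivery researchers face a similar pattern: drugs meant to stop cells engulfing DNA particles can also reduce surface attachment, for reasons unknown, so low uptake gets blamed on the wrong step.

You would likewise blame weak stress signalling for a failure further along, and might escalate arsenite until the cells were damaged.

In these cells, your C16 pretreatment itself prevents most granules despite full eIF2α phosphorylation. Nuclear HuR and TIA-1 enter the cytoplasm, where they may hold mRNA in solution. Arsenite's reliance on HRI offers no protection.

Please try omitting C16 first. Compare cultures with and without it for phosphorylated eIF2α, YB-1 granules and the nuclear to cytoplasmic HuR ratio, including an unstressed pair. If PKR must be silent, deplete it genetically.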